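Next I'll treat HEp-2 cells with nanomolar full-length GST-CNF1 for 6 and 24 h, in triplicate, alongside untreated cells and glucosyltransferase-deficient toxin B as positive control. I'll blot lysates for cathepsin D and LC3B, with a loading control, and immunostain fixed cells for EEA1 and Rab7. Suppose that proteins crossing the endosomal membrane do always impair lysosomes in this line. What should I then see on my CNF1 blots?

Your prediction depends on CNF1 actually crossing an endosomal membrane. It normally does, entering by receptor-mediated endocytosis and delivering its catalytic region to the cytosol from acidified endosomes, so your supposition applies to it.

I did consider whether the GST tag could prevent that and give you a false negative. It would have to block nearly all delivery, since nanomolar toxin is well above what HEp-2 cells need to respond. Full-length GST-CNF1 is a commonly used active form, it retains the binding and translocation regions, and the usual N-terminal tag is at the opposite end from the catalytic domain. Failure is therefore unlikely. Your fixed cells also give you a built-in check, because they should be enlarged and flattened by 24 h, with some becoming multinucleate.

The other consideration is that CNF1 activates Rho GTPases, which can themselves influence trafficking and autophagy. That could shift LC3B levels, but to hide the effect it would have to cancel both the LC3B accumulation and the cathepsin D processing defect, which seems unlikely. It mainly limits attribution, since you would need catalytically inactive CNF1 to assign a positive result to membrane crossing alone.

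Under your supposition, then, the CNF1 lanes should change in the same direction as your toxin B control. Expect more LC3B-II, the faster band at about 14–16 kDa, relative to the loading control. You should also see less mature cathepsin D heavy chain at about 30–34 kDa, with a greater share in the precursor and intermediate forms at about 46–52 kDa. The changes should be clearest at 24 h and may be slight at 6 h, because existing mature cathepsin D turns over slowly. They need not be as large as with toxin B. Unchanged blots from visibly intoxicated cells, with a working positive control, would count against the idea that crossing always impairs lysosomes.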